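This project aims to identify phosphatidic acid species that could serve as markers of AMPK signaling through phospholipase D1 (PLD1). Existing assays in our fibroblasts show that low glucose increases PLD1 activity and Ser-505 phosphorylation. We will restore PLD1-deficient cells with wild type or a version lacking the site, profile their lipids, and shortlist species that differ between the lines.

The comparison line will carry S505Q, which blocks phosphorylation while preserving basal lipase activity. The customary S505A reportedly abolishes that activity and would fill our shortlist with markers of enzyme loss. Because the evidence is limited, we will first assay unstimulated mutant (M), wild-type (W) and empty-vector (V) cells, with construct expression matched. Lipid profiling will proceed only if (M − V)/(W − V) is near one, within replicate variation. For any untested site added later, we will build both alanine and glutamine and select by this measurement, regardless of resemblance to serine.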